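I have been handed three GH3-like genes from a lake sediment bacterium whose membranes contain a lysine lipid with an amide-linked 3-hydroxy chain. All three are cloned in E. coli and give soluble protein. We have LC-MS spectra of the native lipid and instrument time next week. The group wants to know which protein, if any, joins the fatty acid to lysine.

I'll start in crude lysate, because an active enzyme of this family can make nothing detectable in living E. coli. Each extract, including an empty-vector control, gets 5–10 mM ATP, 10 mM MgCl₂, lysine and free fatty acid dispersed in Triton X-100. I need separate palmitate and 3-hydroxy acid reactions, since the acid implied by the mature lipid can give a far weaker signal. After 30–60 minutes at pH 8 and 30°C, I'll extract for LC-MS. These conditions rest on one ornithine enzyme, so I'll vary chain length too.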